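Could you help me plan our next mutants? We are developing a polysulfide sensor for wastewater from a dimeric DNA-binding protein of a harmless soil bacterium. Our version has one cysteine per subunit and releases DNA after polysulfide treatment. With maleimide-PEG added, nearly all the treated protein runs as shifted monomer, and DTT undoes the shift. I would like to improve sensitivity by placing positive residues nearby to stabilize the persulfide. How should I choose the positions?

Find out whether there is a free persulfide to stabilize before ordering mutants. Your result supports sulfur uptake, but a wholly sulfur-bridged dimer could look identical, since labeling can break the link. You might then mutate the very interface that makes the sensor work.

1. Treat 20 µM protein with 0.5 mM polysulfide at pH 8 and 30 °C for 15 minutes.
2. Most importantly, save one aliquot without label. Give two others 1–5 mM maleimide-PEG, following with excess DTT in one.
3. Compare all three, unboiled, by non-reducing SDS-PAGE. Use the saved aliquot's intensities to calculate dimer/(dimer + monomer). An oxidized control cannot answer this question, as disulfide dimers tolerate labeling.
4. Measure masses with and without iodoacetamide, covering both monomer and dimer. A trapped persulfide adds 89 Da, comprising 32 for sulfur and 57 for alkylation.

If the saved aliquot is monomeric, go ahead with positions near the cysteine. If it contains dimer that disappears on labeling, preserve the interface and screen each mutant for crosslinking alongside DNA release. The precedent is only qualitative and involves one repressor, so your protein could go either way.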